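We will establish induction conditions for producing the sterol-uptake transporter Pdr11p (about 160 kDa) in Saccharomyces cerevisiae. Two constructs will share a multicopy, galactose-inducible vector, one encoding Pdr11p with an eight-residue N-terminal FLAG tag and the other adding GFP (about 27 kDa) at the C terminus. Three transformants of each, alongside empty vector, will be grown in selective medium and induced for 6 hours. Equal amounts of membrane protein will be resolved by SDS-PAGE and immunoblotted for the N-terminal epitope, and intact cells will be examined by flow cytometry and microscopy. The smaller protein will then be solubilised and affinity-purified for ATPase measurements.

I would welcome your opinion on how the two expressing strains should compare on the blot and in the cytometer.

The two methods respond to different parts of the protein. Both constructs carry one N-terminal FLAG epitope, so the antibody should detect them about equally per molecule after denaturation. Only the fusion carries a fluorophore, so the cytometer cannot compare Pdr11p abundance between the strains.

On the blot, equal loading does not guarantee equal transfer, since larger membrane proteins leave the gel less readily. However, the fusion is only about 17% heavier, so any bias should be modest under conditions suited to large proteins. It could affect a small intensity difference but is unlikely to erase a band. Plasmid copy number also varies between cells and transformants, which will broaden the fluorescence distribution and shift band intensities without changing the overall pattern.

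Either tag could also impair folding or targeting. To alter the expected result, this would have to cause extensive degradation or prevent GFP from maturing. That is possible, but terminal tags are commonly tolerated by yeast ABC transporters, and nothing here suggests otherwise. Major cleavage or intracellular retention would show on the blot or by microscopy. Neither a band nor fluorescence proves sterol transport, but that is not needed to compare expression, and the protein destined for ATPase measurements lacks GFP.

Both expressing strains should therefore give a FLAG-reactive band of broadly similar intensity, near 160 kDa for FLAG-Pdr11p and near 187 kDa for the fusion, which may be somewhat fainter. Apparent masses may deviate a little, and the empty vector should lack both bands. In the cytometer, only the GFP strain should shift clearly above background, probably as a broad distribution with some dim or negative cells. The FLAG-only strain should overlap the empty-vector autofluorescence even when it expresses well, so its induction should be judged from the blot.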